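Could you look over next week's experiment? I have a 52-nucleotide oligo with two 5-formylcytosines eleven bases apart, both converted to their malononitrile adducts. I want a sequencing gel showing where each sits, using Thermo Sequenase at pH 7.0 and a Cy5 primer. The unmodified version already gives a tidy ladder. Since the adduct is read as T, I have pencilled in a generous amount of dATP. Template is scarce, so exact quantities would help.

Please reverse that bias and use four times as much dGTP as dATP. Both nucleotides enter opposite the adduct in your buffer, but chains that receive A tend to stall. Stalling at your first site would also weaken the signal from your second.

Prepare six 10 µL reactions, each containing 4 pmol oligo, 3 pmol primer, 2 U polymerase, 150 µM dGTP, 37.5 µM dATP, 75 µM dCTP and 75 µM dTTP. Leave one without terminator. Give the others, respectively, ddATP at 1.125 µM, ddGTP at 4.5 µM, ddCTP at 2.25 µM, ddTTP at 3 µM and 3,7-dideaza-ddATP at 112.5 µM. Source that last reagent now, as it may need custom synthesis. Hold everything at 60 °C for two hours.

Assign your sites from strong dideaza bands above the no-terminator background, because the ordinary lanes could suggest C.

Experience is limited to a few oligos like yours, and some pausing may persist. If it is heavy, reduce dATP and ddATP together, backing off if new stops appear at template T positions.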